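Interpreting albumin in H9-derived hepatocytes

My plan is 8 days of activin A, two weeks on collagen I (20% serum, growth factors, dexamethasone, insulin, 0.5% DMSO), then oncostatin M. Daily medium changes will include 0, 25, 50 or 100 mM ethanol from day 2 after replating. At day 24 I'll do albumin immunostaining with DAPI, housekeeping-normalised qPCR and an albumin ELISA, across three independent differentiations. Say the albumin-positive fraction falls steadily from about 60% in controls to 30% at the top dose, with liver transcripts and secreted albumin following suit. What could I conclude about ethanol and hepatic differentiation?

Let's start with why albumin works as a marker. In mature hepatocytes, we rely on living cells making it abundantly and on the detected protein being their own. Here we have a mixed, immature population in 20% serum, so we need antibodies that distinguish human from bovine albumin. Still, serum is constant across doses, and its uptake cannot explain falling human liver transcripts.

Could ethanol simply be killing cells? That would lower secreted albumin per well, but indiscriminate death would not itself change the positive fraction or normalised transcripts. We would need selective loss. Starting with 60 positive and 40 negative cells, reaching 30% means keeping only about 17 positives. We would have to lose roughly 70% of them while sparing every negative cell, cutting the total by over 40% unless others replaced them. That should show in our DAPI counts. It is also a lot to expect from these doses in immature cells with limited ethanol metabolism, particularly as ethanol evaporates between feeds. Some toxicity at 100 mM is plausible, but is unlikely to explain the whole trend.

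With broadly comparable nuclear counts, we can conclude that ethanol dose-dependently impairs acquisition of the hepatocyte phenotype in these cultures, halving the albumin-positive fraction at a nominal 100 mM. We should express secretion per cell. Because exposure begins after activin treatment, the conclusion covers hepatic differentiation and maturation after endoderm formation, and leaves the mechanism and reversibility open.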